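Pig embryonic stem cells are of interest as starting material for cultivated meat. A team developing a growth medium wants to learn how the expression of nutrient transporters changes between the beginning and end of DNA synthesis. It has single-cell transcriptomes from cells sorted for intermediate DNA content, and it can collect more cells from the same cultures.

Measure genome replication and expression in the same cells, and choose markers from that pairing. Progression markers transfer poorly between systems. Seurat's human tumor defaults assign G1 whenever both scores are negative, which can mislabel most S-phase mouse embryonic stem cells. The error in pig cells is uncertain, so check labels against DNA.

Lyse single S-phase cells and G1 controls with carboxylic acid magnetic beads. Use the supernatant for full-length RNA-seq, and sequence the amplified bead-bound DNA to about four million reads per cell. Correct counts in 40–80 kb bins against G1, then call replication with a two-state hidden Markov model. Excluding X, abnormal chromosomes and blacklisted regions, calculate 100 × replicated bins / analyzed bins. Retain cells scoring 10–90%.

Fit log expression against this score with generalized additive models. Accept genes at a false discovery rate of 0.05 with TPM of at least 1 in at least 20% of cells. Confirm that their diffusion map follows replication, and that PLK1 rises along it in the original dataset. Then plot the transporters along this within-S trajectory.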